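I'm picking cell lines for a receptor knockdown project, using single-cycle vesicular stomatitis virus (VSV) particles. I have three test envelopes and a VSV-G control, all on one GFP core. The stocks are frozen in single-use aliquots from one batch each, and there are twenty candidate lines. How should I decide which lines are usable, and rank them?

Most people would worry about stocks drifting between runs, but your single-use aliquots largely take care of that. I'd look instead at whether the control means the same thing in every sample. When a benchmark drops for its own reasons, good samples fail inspection and ratios climb.

This happens with the inhibitor CHIR99021, which can lower the amount of its target protein, for unknown reasons. Demanding a constant amount then rejects properly treated cells.

Your benchmark needs its own way into the cell. Wherever that route is poor, you would either throw out a useful line or overrate it.

Lines that resist VSV-G can still be infected well through other glycoproteins, probably because the obstacle is specific to its entry. So put all four stocks on all twenty lines, alongside dose-matched envelope-free particles. Any envelope that reproducibly beats background qualifies a line, even a test envelope. Leave wholly negative lines unresolved. For ranking, use unsaturated doses and equal cell numbers, and compare each stock with its own performance on one susceptible line, without dividing by VSV-G.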